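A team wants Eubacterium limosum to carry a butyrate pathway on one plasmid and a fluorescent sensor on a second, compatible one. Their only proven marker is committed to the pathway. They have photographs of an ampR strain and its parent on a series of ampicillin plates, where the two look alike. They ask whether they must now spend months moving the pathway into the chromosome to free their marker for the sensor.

That decision depends on whether ampR is really unavailable, which the photographs cannot establish.

Let L be the lowest dose that fully inhibits the parent, and H the highest that supports the marked strain. Selection requires a dose c with L ≤ c ≤ H. Both bounds depend on the drug and the medium, so finding no such dose on ampicillin agar leaves carbenicillin and broth undecided. Moreover, a series rising by a factor r can miss the interval whenever r exceeds H/L.

For ampR in this species, expect a carbenicillin agar window near 15–25 µg/ml, even when ampicillin plates fail. H/L is then below two, so threefold steps can straddle it, and the usual 100 µg/ml stops both strains. This estimate is rough and may vary by strain.

Therefore, titrate both strains against each drug at 0.5, 1, 5, 10, 15, 20, 25, 35 and 50 µg/ml, on plates and in liquid. Confirm any window using fresh transformants, a no-DNA control and plasmid PCR. If it holds, the sensor can use ampR, and integration is unnecessary.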